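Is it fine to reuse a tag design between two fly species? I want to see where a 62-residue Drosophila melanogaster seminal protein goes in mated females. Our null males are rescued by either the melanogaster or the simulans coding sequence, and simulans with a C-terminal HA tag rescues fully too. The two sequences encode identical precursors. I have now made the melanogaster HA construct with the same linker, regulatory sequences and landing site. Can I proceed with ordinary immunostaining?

Go ahead and stain reproductive tracts from females mated to your tagged males, alongside females mated to untagged males as the background control. Fix both groups at matched times after mating and use the same microscope settings.

Borrowing a design becomes risky when two small orthologs differ in amino acid sequence. Their ends may then pack or be processed differently, allowing one to work with a tag while the other loses all activity, even though the untagged forms are interchangeable. Your precursors are identical, however, and so are the tag, linker and host. Both constructs make the same molecule, and you have already shown that this molecule rescues melanogaster males. There is no reason to build a panel of alternative tags or to arrange a surrogate.

Give the new stock the routine checks for any transgene. Verify its sequence, look for a band of the expected size and abundance, and include it in your usual rescue assay, since synonymous differences can affect expression. Then collect your time course as planned.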